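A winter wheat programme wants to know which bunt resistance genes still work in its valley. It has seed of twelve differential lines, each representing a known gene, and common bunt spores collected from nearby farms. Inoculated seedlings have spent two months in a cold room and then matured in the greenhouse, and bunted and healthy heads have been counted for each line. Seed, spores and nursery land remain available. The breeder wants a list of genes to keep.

The method follows from how a head becomes bunted. The fungus enters the young seedling and must reach the growing point before the plant stops it. Success depends on the host's genes, the fungus's virulence and the conditions of early growth. Incidence therefore reflects all three.

A 10% cutoff turns incidence into a statement about virulence only under the field conditions for which it is meant. Long, constant cold probably favours infection and weakens some resistances, so identical spores can push several extra lines over the cutoff indoors. Because genes respond unequally, no single correction factor recovers the field value. It follows that rejection must rest on field data.

1. Coat seed of every differential, plus susceptible and resistant checks, with about 0.75 g of local spores per 100 g.
2. Sow outdoors in autumn in soil at 5–10 °C, using at least two randomized blocks and roughly 140 plants per plot. Repeat for a second season, since weather also affects incidence.
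3. Calculate incidence as 100 × bunted heads / total heads, counting any head with a bunted spikelet.
4. Distrust passes if the susceptible check is low, say below 50%, because plants may simply have escaped infection.
5. Call a gene overcome when field incidence repeatedly exceeds 10%, and keep it when incidence stays at or below 10%. Retest borderline or conflicting cases outdoors.
6. Keep genes that failed only indoors, flag them as possibly environment-sensitive, and combine them with other effective genes. If a line cannot overwinter, its indoor failure stays unresolved.

The existing counts give a rough ranking and identify strong resistance. Evidence on the indoor effect is limited, and cold has not been isolated as its cause, so check it by using one spore batch in both settings and comparing verdicts line by line. The final list applies only to this inoculum.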